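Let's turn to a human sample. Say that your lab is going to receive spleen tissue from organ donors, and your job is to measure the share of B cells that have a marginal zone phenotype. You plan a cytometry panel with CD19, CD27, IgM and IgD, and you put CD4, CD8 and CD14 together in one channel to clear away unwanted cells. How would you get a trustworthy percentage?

Before you clear anything away, see what that channel would take. In some rats, most marginal zone B cells carry CD4, so excluding it shrinks the very population being measured. Whether human cells do this is unsettled.

Stain an unseparated aliquot with CD4 in its own color, alongside CD3 and your B-cell markers. Exclude doublets, and compare the marginal zone cells with an isotype control and with T cells. If they stain, or you can't spare the aliquot, leave CD4 out and try CD3 as your T-cell exclusion marker.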